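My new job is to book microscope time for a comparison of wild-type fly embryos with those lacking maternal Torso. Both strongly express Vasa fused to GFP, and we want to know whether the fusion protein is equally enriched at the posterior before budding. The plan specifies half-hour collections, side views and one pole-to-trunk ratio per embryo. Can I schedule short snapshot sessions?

A bright reporter in a signaling mutant gives me pause, because a probe can stay localized after its target declines. GFP:Grp1[PH] does so without Torso, possibly on other lipids, which is why PIP3 comparisons need single-bud ratios followed to cycle 10 metaphase.

But that requires a gap between the thing that glows and the thing being measured. Here they are one molecule. Whatever keeps Vasa-GFP at the pole, it is Vasa-GFP at the pole, and that is what I've been asked to measure.

I'll book the short sessions across several collection days, with both genotypes in each. One unsaturated image per embryo at fixed settings will do, followed by the planned comparison of pole-to-trunk ratios.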